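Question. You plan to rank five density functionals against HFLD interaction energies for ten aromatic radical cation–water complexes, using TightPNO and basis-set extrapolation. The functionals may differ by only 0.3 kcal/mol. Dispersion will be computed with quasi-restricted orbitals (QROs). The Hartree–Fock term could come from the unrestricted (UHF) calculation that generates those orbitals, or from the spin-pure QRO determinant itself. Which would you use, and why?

Model answer. The choice turns on whether the parts of an additive method must share a starting point. Where the parts are evaluated separately, a formal requirement of one need not bind the other. Matching them can look more rigorous while making the sum less accurate, so each choice has to be judged by how it performs in that particular method.

In HFLD, the formal requirement is the restricted determinant used for dispersion. Dispersion hardly changes with the reference, whereas the Hartree–Fock term does. For these complexes, expect errors approaching 1 kcal/mol with the QRO energy and about a quarter of that with UHF. Spin polarization is a possible explanation, and no general sign of error is known. A yardstick uncertain by more than the gaps between functionals could reward whichever one shares its errors.

Use the first option. Subtract the counterpoise-corrected UHF fragment energies from the UHF energy of each complex, then add the QRO dispersion. Do not reject UHF because it performs badly in MP2, where the references rank differently. Examine ⟨S²⟩ for every complex and open-shell fragment, and compute QRO and restricted open-shell totals as well if contamination is strong. A deviation of 0.2 is a warning, though not a calibrated cutoff. Finally, verify a representative complex with CCSD(T) before trusting any close ranking.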